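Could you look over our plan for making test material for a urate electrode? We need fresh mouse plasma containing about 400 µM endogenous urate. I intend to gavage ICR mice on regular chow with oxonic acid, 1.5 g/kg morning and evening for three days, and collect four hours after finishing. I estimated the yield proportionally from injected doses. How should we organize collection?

Pilot before collecting in bulk, since proportional scaling from injections is unreliable. Your schedule may yield essentially normal mouse plasma, and supplementing each dose with 1.5 g/kg inosine gives merely 120 µM or so, well below your target. In Kunming mice, a week of oral potassium oxonate alone at 250 mg/kg daily can increase urate, alongside renal injury, but by an uncertain amount. Experience varies between labs, so compare your preferred regimen with saline at one, two, four and eight hours. If nothing reaches 400 µM, consider spiking plasma.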